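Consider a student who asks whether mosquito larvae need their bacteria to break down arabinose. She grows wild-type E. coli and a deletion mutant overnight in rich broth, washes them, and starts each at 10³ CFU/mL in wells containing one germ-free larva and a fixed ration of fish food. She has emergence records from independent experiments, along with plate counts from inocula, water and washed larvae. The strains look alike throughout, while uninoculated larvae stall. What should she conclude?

She should run the ordinary comparison and, if it is precise enough, report that the deletion has no appreciable effect on development under these conditions.

Recall when a negative result like this deserves suspicion. If you start larvae with something like 10⁸ CFU/mL, you hand them a large mass of cells built in rich broth. They digest those cells, which probably makes up for whatever the mutant fails to provide, and a real defect can disappear.

Now look at her starting density. It is a hundred thousand times lower. Almost every bacterium her larvae ate grew in the well, on the larval diet, with the deletion in force. There was no large meal of broth-grown cells to hide anything.

So she proceeds as usual. First, she checks the inoculum plates to document the delivered dose. Second, she plots the counts from water over time and from washed larvae, including fourth instars, to show how each strain grew and colonized. Third, she tabulates adults, stalled larvae and dead pupae, with the uninoculated controls alongside. Those controls show that development in her system depended on bacteria.

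Fourth, she fits a binomial mixed model for reaching adulthood, with strain as a fixed effect and independent experiment as a random effect. Each larva had its own well, so she needs no term for a shared rearing flask. Fifth, she compares development times, because equal emergence can accompany a delay. Last, she reports the strain difference with its confidence interval. If that interval excludes a loss large enough to matter, she has her answer. If it is wide, she needs more replication.

Her claim applies to this deletion, this mosquito and this diet. Within those bounds, she can take the result at face value, and she has no reason to redesign the experiment.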